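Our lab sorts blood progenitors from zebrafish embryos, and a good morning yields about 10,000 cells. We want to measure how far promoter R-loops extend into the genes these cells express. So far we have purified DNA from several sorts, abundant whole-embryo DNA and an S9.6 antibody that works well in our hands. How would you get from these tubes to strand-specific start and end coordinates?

Build the experiment around mung bean nuclease. It digests the unpaired DNA strand and severs the hybrid–duplex junction, yet leaves hybrids that S9.6 can recover. A conventional restriction digest would mostly give you the coordinates of restriction sites. S1 looks like an interchangeable single-strand nuclease, but unit for unit it misplaces edges and reproduces strand-specific patterns less well. Damage to the hybrid may be why, although that is unproven.

1. **Settle the dose on whole-embryo DNA.** Begin with 5 U per 100 µl overnight at 37 °C. That recipe was set for TaKaRa enzyme and Arabidopsis DNA, so bracket it. Purify with phenol-chloroform, sonicate to roughly 250 bp, capture with S9.6 and sequence single-stranded DNA libraries.
2. **Make a restriction library alongside.** Choose the nuclease dose that keeps its loci and strands while tightening peaks. Far fewer edges should lie within 5 bp of a restriction site.
3. **Verify the cut position.** Treat 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, capture it and sequence it. Reads should begin at the designed junction.
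4. **Scale down.** For sorted cells, shorten digestion to two hours, purify and shear, attach the first adapter before immunoprecipitation, and do the extension on the beads before finishing the library. Rehearse on equally little embryo DNA to recheck the dose.
5. **Test specificity.** Pretreat a matched sample with RNase H, which should abolish the peaks.
6. **Locate the ends.** Look for clusters of read starts on each strand, since shearing scatters additional ends randomly.

Avoid splitting a sort. Around 10,000 cells should show nearly all reference peaks, whereas at 1,000 you should expect to miss about a third, and zebrafish may differ. Your coordinates will be population averages, and single-base accuracy in genomic DNA remains unestablished.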